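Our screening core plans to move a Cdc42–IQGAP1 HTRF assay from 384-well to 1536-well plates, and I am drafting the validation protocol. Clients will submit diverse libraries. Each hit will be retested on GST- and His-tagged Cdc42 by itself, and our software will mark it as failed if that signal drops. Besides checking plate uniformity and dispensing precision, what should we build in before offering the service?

The most valuable change is to the failure rule. In the Cdc42–IQGAP1 assay, some compounds suppress dual-tagged Cdc42 on its own, spare the bare tags, and reduce co-immunoprecipitation of the native complex. Your software would fail them however precise the dispensing was.

Validate two counter-screens at the new volume, one with 100 nM dual-tagged Cdc42 and one with 100 nM His-GST. Use a common buffer, antibody mix and compound dilution series. Have the software fail a hit when His-GST falls at doses similar to those active in the screen, retain it when both curves are flat, and request a binding assay when only dual-tagged Cdc42 falls.

That last category should not be reported as confirmed binders. The connection with binding comes from leads that had already passed co-immunoprecipitation, and nobody can yet say how well it holds for raw library hits. Clients can check by looking for a dose response with GST-free Cdc42 that is absent with an unrelated protein tagged and labelled alike.

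Launch with both controls, and tie automatic failure to His-GST.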